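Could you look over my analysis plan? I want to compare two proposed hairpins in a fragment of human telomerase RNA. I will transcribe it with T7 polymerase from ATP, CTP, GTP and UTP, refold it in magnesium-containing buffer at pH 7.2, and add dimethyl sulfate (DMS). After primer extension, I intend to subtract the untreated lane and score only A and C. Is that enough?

Yes, it is. Uridine stops deserve attention when RNA is probed in human cells, where they can mark pseudouridines. Results on that differ between labs, so with cellular RNA you would keep the stops and check them by mapping with the carbodiimide CMCT. Your fragment, however, is made from four ordinary nucleotides and contains no pseudouridine to find. Your buffer is also near neutral, well below the alkaline conditions in which ordinary G and U react. Subtract the background, normalize the A and C signals, and compare your hairpins as planned.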